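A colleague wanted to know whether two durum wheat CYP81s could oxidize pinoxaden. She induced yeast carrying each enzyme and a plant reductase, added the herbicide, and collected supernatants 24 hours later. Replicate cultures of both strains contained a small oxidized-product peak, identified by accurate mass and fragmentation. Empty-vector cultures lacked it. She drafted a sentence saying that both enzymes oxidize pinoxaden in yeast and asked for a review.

Most people would compare the peaks with empty vector and accept her sentence, and that is right here. Assay format becomes a concern when an absent product is taken to mean inactivity. Microsomes can overlook pinoxaden oxidation, just as intact cells can overlook nicosulfuron oxidation, so such blanks need a positive control on the same substrate. She fed whole cells and found product with both enzymes, leaving no negative to explain. Her conclusion can stand without a second format, provided she claims no specific activity.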